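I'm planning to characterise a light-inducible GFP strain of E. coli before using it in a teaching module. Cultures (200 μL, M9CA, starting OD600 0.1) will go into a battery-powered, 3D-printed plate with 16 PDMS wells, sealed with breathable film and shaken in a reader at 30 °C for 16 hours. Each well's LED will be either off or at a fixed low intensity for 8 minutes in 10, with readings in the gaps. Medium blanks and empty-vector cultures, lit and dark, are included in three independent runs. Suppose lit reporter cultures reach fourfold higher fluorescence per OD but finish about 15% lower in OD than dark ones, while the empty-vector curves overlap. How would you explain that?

The growth deficit appears only when cells both carry the reporter and receive light, so the explanation has to account for that combination.

With an LED beside just 200 μL of culture, it is natural to wonder about heating, since a degree or two above 30 °C can noticeably change E. coli growth. But the lit empty-vector cultures receive the same intensity and duty cycle in the same kind of well. Warming sufficient to shift final OD by 15%, whether through growth rate or evaporation, should separate their curves from the dark ones too, and it doesn't. Mild warming from 30 °C would also tend to speed growth. Heat therefore doesn't explain this result, and the same overlap argues against general phototoxicity.

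What the lit reporter cells do differently is make much more GFP. That uses ribosomes, amino acids and energy that would otherwise support growth, and a 15% reduction in OD is a plausible cost for substantial expression from a plasmid. You would expect the lit and dark reporter curves to start together and separate as expression builds.

The lower OD accounts for little of the fluorescence ratio. Dividing by 0.85 raises a value only about 1.18-fold, so total fluorescence in the lit wells is still about 3.4 times that in the dark wells, despite their lower density.

For the module, plot blank-subtracted OD and fluorescence per OD for all four conditions, using the empty-vector cultures to correct for autofluorescence and the three runs as your replicates. Students can then see both the induction and its cost.

The best explanation is that light induces GFP about fourfold per unit of biomass, and the burden of that extra expression modestly reduces growth.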